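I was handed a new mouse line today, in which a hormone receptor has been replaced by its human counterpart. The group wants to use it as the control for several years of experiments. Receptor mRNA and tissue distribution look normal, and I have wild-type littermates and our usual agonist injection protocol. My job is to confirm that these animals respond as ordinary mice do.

Where did our usual dose come from? Presumably someone wanted a strong effect. That is a problem for me, because enough agonist can drive even a much less sensitive receptor to the full response. Using the natural hormone won't protect me from that.

I do still want the agonist mice actually make, since that is what the receptor depends on every day. I'll compare both receptors' concentration-response curves in cells at matched expression, ideally reading G protein activation.

The essential job is a wild-type pilot, in three- to fivefold steps, to find the smallest dose that works reliably. Then both genotypes get vehicle, that dose, and five times as much of the same hormone. I'll normalize to each animal's baseline and test the genotype-by-dose interaction.

If the knock-ins fall short only at the low dose, they are less sensitive. If they fail at both, I'll try a potent synthetic agonist and check trafficking. If everyone responds maximally, I must go lower before signing off.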